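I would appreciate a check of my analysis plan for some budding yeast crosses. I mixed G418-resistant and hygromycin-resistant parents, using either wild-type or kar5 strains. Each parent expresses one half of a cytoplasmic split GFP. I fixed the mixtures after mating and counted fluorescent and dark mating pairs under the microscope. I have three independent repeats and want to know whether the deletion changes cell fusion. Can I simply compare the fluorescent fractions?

Yes, that comparison answers your question. Nuclear fusion mutants cause trouble when cell fusion is scored through colonies on two drugs. Each product must then multiply to be counted, and one that stalls with separate nuclei looks like a pair that never fused. Your parents carry resistance markers, but you scored cytoplasmic mixing in fixed cells. A fused pair counts whether or not it could ever have divided.

For each cross and repeat, divide the fluorescent pairs by all pairs scored. Apply the same brightness threshold and the same definition of a pair throughout, preferably with the sample names hidden. Unmixed parents are suitable for setting the background.

Next, divide each mutant fraction by the wild-type fraction from the same day. Plot all three ratios and report their mean with an uncertainty interval, treating the independent matings as your replicates.

A ratio close to one supports normal cell fusion at that time point, while a reproducibly lower ratio indicates impaired or delayed fusion. You need no correction for outgrowth.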